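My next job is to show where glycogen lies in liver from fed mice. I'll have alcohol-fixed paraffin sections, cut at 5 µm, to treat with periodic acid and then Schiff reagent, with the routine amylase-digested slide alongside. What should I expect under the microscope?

I am relying on an oxidant to reveal a polysaccharide. Such a test can give false negatives if the signal requires the polymer to fall apart, since oxidation may leave it whole. This is probably how periodate misses the polysaccharide PNAG in some Staphylococcus epidermidis detachment assays. Labs disagree on that, and there I would check with dispersin B, which cuts the chain.

Does my signal require a cut? It doesn't. Periodic acid opens glucose rings at neighbouring hydroxyl groups to make aldehydes, and those aldehydes are exactly what Schiff reagent detects. An unbroken backbone even helps by keeping the product in place.

I'll run the standard stain unchanged. I expect magenta hepatocyte cytoplasm, much paler on the amylase slide, and will read the difference as glycogen. Ring opening may be too little to detach a biofilm, but it is all this stain needs.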